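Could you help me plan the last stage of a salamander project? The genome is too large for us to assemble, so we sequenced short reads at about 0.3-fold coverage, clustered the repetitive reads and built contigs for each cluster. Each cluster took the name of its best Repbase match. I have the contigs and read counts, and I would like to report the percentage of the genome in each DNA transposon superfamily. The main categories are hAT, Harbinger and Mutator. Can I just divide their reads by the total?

The division is fine once the names are supported. Your clusters borrowed them from database entries, so one misnamed entry moves whole clusters into the wrong category at any sequencing depth. Vertebrate Mutator assignments are especially doubtful.

Begin with your contigs and the consensuses that named them. Translate all six frames and compare them with trusted transposases from diverse Mutator-like elements (MULEs), hAT, P and other superfamilies, keeping the tested entries out of the references.

The deciding step is profile alignment to a curated DDE catalytic domain alignment. Require all three catalytic residues and their surrounding blocks to line up. Resolve alignable but doubtful cases with a maximum-likelihood tree, and confirm that divergent MULEs withheld from your references pass. A cluster lacking a transposase qualifies only if termini and target site duplications tie it to a validated family, which your contigs may not reveal.

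Search all contigs with tBLASTn, using one transposase per clade, and test new candidates likewise.

Then calculate 100 × reads in validated clusters ÷ total nuclear reads sampled. List the remainder separately. If no Mutator cluster passes, report "none confirmed" and footnote its raw percentage. Shallow sequencing and decayed copies mean this cannot establish absence.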